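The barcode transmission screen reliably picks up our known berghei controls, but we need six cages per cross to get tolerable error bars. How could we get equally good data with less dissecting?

I'd try replacing most dissections with DNA from pooled whole abdomens. Your noise probably depends on how many oocysts you sample, so keep mosquito numbers up and cut the handling. Remove unfed females, harvest around day 12 to 14, bead-beat pools of 30 to 50, and dissect just ten per cage to check loads. Compare against dissected guts from the same cages once, since extra mosquito DNA can hurt the PCR. If your readout is salivary gland invasion, you'll still need glands.

Check your female donor too, since Δmap2 can add scatter, possibly through poor sporozoite development. If each mutant carries one background and one target barcode, the background should make up about 50% of your existing reads at every stage. If it's steady in blood but low or erratic in mosquitoes, pilot another donor, preferably Δhap2, which may need fewer cages.

Before dropping cages, run duplicate PCRs on existing DNA and compare separate pools from one cage. If the PCRs disagree, use more template across several reactions with fewer cycles.

If pools disagree, especially for rare barcodes, you have a bottleneck. Even out the input, use fewer mutants per pool and feed at peak exflagellation. About 100 oocysts per barcode gives roughly 10% sampling error at best.

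If only the cages disagree and the donor checks out, the variation comes from mice or feeds. Keep six independent feeds, dissect fewer mosquitoes from each, and normalize each to its own input blood. That is also my fallback if abdomens amplify poorly.

Once you've made the change, subsample three or four cages from one full run, and cut back if your weakest control still separates from the neutral barcodes.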